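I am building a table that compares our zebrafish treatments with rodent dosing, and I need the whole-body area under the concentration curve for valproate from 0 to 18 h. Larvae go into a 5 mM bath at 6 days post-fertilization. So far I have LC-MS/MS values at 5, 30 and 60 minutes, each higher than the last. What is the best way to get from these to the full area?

You need later measurements. Extending those points to a plateau assumes fixed uptake and elimination constants, which larvae with functioning livers and kidneys may not have. Valproate can climb to a few percent of the bath in an hour, then sink to about a third of that overnight. An extrapolated curve could never show this. The pattern is not consistent across laboratories, so test it as follows.

1. Repeat your early times and add 3, 8 and 18 h, using pools of six or more larvae on three separate days.
2. Rinse for 15 seconds in 1% bovine serum albumin, with a dip-and-rinse control for carryover.
3. Use matrix standards covering tissue levels of 0.1–10% of the bath, expecting the last sample to be low.
4. Sum the trapezoids, (C1 + C2) × (t2 − t1) / 2, across adjacent measurements.

If the curve turns down, examine bath concentration, pH, larval health and metabolites before naming a cause. Label the result as whole-body exposure, since it is not interchangeable with rodent plasma or brain exposure.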